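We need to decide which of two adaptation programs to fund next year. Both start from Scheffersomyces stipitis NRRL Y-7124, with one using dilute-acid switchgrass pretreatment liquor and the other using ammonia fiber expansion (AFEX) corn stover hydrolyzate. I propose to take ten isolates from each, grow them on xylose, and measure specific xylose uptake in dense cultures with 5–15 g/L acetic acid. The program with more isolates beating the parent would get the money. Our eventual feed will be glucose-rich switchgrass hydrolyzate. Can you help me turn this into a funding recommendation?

As proposed, the inoculum sugar could decide your budget. In this kind of assay, AFEX-adapted strains lead when grown on xylose and look like the parent when grown on glucose. One liquor-adapted line does the reverse in defined medium, showing no gain after xylose but two to three times the parent's rate after glucose. Your isolates may not divide so neatly, but a count based on one sugar can leave out about half of the improved strains and make a productive program look barren.

Build the recommendation this way.

1. Raise all twenty isolates and the parent in defined medium with 150 g/L glucose and, separately, with 150 g/L xylose. Hold these 42 precultures at pH 6 and 25°C for 96 h.

2. Measure remaining sugar and ethanol when you collect the cells. An advantage after glucose might come from a better transition to xylose or just from the state of the harvested cells, so don't credit either program with a mechanism in your report.

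3. Suspend each preculture at an A620 of 50 in defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. That makes 126 fermentations per replicate.

4. Calculate xylose consumed per unit of biomass per hour, and average over the three acid levels. Divide by the value for the parent from the same sugar, and draw up a separate ranking for each sugar.

5. Shortlist the leaders from both. Don't give the glucose-grown list priority because your feed is rich in glucose. It carries over only weakly to that feed, and a strain at its foot can give the highest volumetric ethanol productivity there.

6. Ferment your switchgrass hydrolyzate with the shortlist and the parent, comparing both volumetric and specific rates.

Fund the program that supplies the best performers in that hydrolyzate.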